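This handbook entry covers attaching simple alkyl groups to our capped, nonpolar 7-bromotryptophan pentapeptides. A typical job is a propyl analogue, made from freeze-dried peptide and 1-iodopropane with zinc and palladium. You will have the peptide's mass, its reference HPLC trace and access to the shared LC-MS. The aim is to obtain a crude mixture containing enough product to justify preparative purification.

Low conversion and heavy debromination tend to accompany poor peptide solubility in neat DMF, so settle the solvent before adjusting heat or reagents.

1. Check dissolution at working concentration before adding zinc, which hides undissolved peptide.
2. If DMF leaves solid, use anhydrous 3:2 DMF/DMSO. The DMSO dissolves the peptide, while keeping it in the minority gives better coupling than using it alone.
3. Try 3:1 in parallel if you can, since it may work despite some solid. Both ratios come from one 6-bromo peptide, and 7-bromo substrates react less readily.
4. Wash zinc with 2% HCl for four minutes to remove oxide, then with water, ethanol, acetone and dry ether. Vacuum-dry it at 100 °C for an hour, because moisture destroys organozinc reagents.
5. Under argon, to exclude air, combine zinc (4.4 equivalents), Pd(amphos)2Cl2 (10 mol%), solvent, iodide (four equivalents) and degassed peptide solution. Stir vigorously at 40 °C for 24–48 hours.
6. Quantify product, bromide and debrominated peptide separately at 220 nm, because disappearing bromide can disguise failure. If product is scarce, recheck solubility and dryness.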